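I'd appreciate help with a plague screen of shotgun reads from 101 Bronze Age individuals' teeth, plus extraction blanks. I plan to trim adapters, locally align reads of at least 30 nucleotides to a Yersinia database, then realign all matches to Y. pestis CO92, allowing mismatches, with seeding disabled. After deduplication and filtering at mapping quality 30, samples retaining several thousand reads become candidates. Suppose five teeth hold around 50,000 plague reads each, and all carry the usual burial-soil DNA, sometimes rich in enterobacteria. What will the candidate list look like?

The count produced by this screen measures how many distinct fragments align acceptably to one place in CO92. It does not establish that Y. pestis is their best source. Enterobacteria share many conserved genes with plague, environmental Yersinia share more, and Y. pseudotuberculosis is nearly identical across much of the chromosome. Short fragments from these organisms will pass the first search, and many will survive permissive realignment. Because all matches are carried forward, even a read that fitted another Yersinia better can be counted as plague.

The filters offer limited protection. Mapping quality 30 removes reads with ambiguous positions within CO92, including most from the repeated ribosomal operons, but cannot account for a better match in a genome that is absent from the reference. Deduplication also leaves distinct soil molecules untouched.

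The deciding question is what a tooth without plague would yield. As a rough illustration, 50 million reads with 1% enterobacterial content contain 500,000 such reads. If just 1% of those align and pass, the tooth retains 5,000 and qualifies. Deeper sequencing or closer relatives could rival the 50,000 in a true case. Extraction blanks could stay clean throughout because they contain no burial soil, and old soil DNA can also show terminal damage.

The list will therefore probably contain the five infected teeth plus false candidates from teeth rich in enterobacteria, possibly outnumbering the true ones. Candidates should be mapped competitively against Y. pestis, Y. pseudotuberculosis, other Yersinia and representative enterobacteria. Genuine cases should favour Y. pestis at distinguishing sites, show few mismatches beyond damage, and cover roughly 40% of the chromosome evenly at about 0.5X, with reads spread across pCD1, pMT1 and pPCP1. False candidates will typically show clustered coverage, more mismatches and little support from the two plague-specific plasmids, pMT1 and pPCP1.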